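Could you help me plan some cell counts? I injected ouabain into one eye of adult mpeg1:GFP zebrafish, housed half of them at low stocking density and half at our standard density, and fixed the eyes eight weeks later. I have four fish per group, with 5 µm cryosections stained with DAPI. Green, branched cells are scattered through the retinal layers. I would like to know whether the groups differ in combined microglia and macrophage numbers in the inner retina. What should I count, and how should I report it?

Count the GFP-positive cells. An mpeg1 reporter can mislead in the first days after a destructive lesion, when many apparent macrophages lack mpeg1:mCherry signal. At that stage you would count L-plastin-positive cells regardless of reporter and check their identity with Mpx and H&E. Your eyes were fixed at eight weeks, however, and mpeg1:GFP overlaps fully with L-plastin by about two weeks. The ordinary reporter count suits your material.

1. Code the slides so that the person counting does not know the housing group.
2. Choose three or four non-adjacent sections per fish at comparable positions in the eye. Skip any that are folded or torn.
3. Image GFP and DAPI with the same settings throughout.
4. Outline the inner retina from the base of the outer nuclear layer to the base of the ganglion cell layer. Regenerated layers can be untidy, so agree on these boundaries before you start.
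5. Count each intact nucleus surrounded by GFP-positive cytoplasm. Leave out isolated processes, since a branched cell can cross a thin section several times.
6. Trace the base of the outer nuclear layer and measure its length. Calculate cells per 100 µm as 100 × count / length in µm. Using length keeps differences in regenerated thickness from distorting the comparison.
7. Average the sections to obtain one value per fish. Plot all eight values and report the difference between groups with a confidence interval. If each group shared a single tank, say that housing and tank effects cannot be separated.

Describe the result as microglia plus macrophages, because GFP does not reveal whether a cell was resident or recruited. With four fish per group, a small difference may remain unresolved, but you can start counting from the slides you already have.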